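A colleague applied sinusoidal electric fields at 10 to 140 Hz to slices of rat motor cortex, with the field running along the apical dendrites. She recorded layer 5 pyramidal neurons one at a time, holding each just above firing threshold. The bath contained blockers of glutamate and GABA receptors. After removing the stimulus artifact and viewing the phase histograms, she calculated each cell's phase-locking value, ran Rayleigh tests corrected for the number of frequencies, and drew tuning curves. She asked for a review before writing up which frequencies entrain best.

The question for a reviewer is whether anything here could make a neuron fire at two opposite phases. That can happen in or downstream of folded tissue such as the cerebellum, probably because cells facing different ways are excited on opposite half-cycles and send their outputs to a shared target. The two groups of spike vectors then cancel, and a well-entrained cell can fail the Rayleigh test. In such recordings one also computes locking on doubled phases and judges by the larger score.

Her preparation has no such convergence. Synaptic transmission is blocked, so each neuron responds to its own polarization by the field. With the field along its dendritic axis, its soma is depolarized during one half of the cycle and hyperpolarized during the other. That gives one preferred phase, which is what the ordinary score, |mean(exp(iθ))| over spike phases θ, measures well.

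She has already dealt with the artifact, looked at the distributions and allowed for multiple tests. The analysis is appropriate as it stands, and she can write it up.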